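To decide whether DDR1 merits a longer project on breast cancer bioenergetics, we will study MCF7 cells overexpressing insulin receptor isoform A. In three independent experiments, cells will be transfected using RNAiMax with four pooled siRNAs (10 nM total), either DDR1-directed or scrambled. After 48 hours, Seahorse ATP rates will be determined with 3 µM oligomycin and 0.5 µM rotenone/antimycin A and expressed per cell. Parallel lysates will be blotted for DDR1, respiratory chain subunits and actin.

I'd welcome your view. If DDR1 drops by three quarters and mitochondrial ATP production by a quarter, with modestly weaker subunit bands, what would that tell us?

The path to the final number begins with siRNA entering the cells and loading into RISC. Some guides will find DDR1 mRNA, while others may repress transcripts with matching seed sequences, an effect that scrambled RNA cannot reproduce. To explain the result, that stray repression would have to remove a quarter of mitochondrial ATP production. Each duplex is present at only about 2.5 nM, however, and the four share their intended target while spreading their unintended effects over different genes. An off-target cause remains possible, but is less likely than the confirmed 75% loss of DDR1. Lipid exposure and general RNA load are matched by the control.

Next comes oxygen, which can support ATP synthesis, feed proton leak or be consumed outside mitochondria. Oligomycin at 3 µM should fully block ATP synthase, so the fall in oxygen consumption isolates the ATP-linked share and leaves the other two behind. Rotenone and antimycin A then define non-mitochondrial consumption and allow acidification to be corrected for respiratory carbon dioxide. The same conversion to ATP applies to both groups.

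That rate is finally divided by cell number. DDR1 loss could slow proliferation or weaken attachment, and a quarter fewer cells would mimic the entire effect per well. Expressing the rate per cell in the assayed wells removes that explanation. The lysates offer a separate check, since having fewer cells would not itself weaken subunit bands relative to actin.

The likeliest reading is that DDR1 helps sustain basal mitochondrial ATP production and respiratory subunit abundance in these cells, which justifies the longer project. The result does not yet distinguish fewer mitochondria from altered respiratory machinery or lower ATP demand, although a compensating rise in glycolytic ATP in the same runs would argue against lower demand. Rescue with siRNA-resistant DDR1 and a measure of mitochondrial mass would be sensible opening experiments.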